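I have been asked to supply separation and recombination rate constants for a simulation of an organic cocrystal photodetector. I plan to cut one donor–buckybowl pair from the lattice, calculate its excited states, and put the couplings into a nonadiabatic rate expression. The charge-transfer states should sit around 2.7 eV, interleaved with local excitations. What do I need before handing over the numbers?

That interleaving makes recombination my priority. Even with the ground state so remote, two-state fragment charge difference (FCD) can exceed multistate FCD some thirty- to a hundredfold, while separation couplings differ much less. Experience varies from lab to lab, so I need my own comparison. I'll run both schemes, giving the multistate one the ground state and every low-lying excitation, then add a few states. Either scheme could be nearer reality. If they split, I'll send the modelers multistate rates as the default, with the others for sensitivity runs.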